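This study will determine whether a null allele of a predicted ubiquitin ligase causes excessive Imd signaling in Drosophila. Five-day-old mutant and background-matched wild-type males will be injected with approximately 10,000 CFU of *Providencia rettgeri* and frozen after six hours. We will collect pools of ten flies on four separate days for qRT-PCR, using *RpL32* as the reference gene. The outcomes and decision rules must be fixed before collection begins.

**Primary outcome.** We will test *Attacin D* (*AttD*), which under these conditions depends solely on Imd and has room to exceed wild-type induction. *DptA* will only document induction. Agreement from it is not required, because Diptericins can remain unchanged after a negative regulator is lost.

**Calculation.** ΔCt is target Ct minus *RpL32* Ct. Subtracting the infected wild-type mean gives ΔΔCt. We will compare genotypes on ΔCt, blocking by day, and report 2^(−ΔΔCt), including for unchallenged flies of each genotype.

**Secondary outcome.** *Defensin* draws on both Toll and Imd with this bacterium, so it can miss a repressor of Relish-only transcription. Increased *AttD* alone will suggest such selectivity, whereas increases in both will be consistent with general restraint. These interpretations will not be carried over to other stimuli, for which pathway dependence may differ.

**Validity.** Findings across laboratories are mixed, so each collection must include *pirk* mutants. If their *AttD* fails to exceed wild type, we will call a negative result inconclusive and repeat at a lower dose. A positive result will require confirmation over a deficiency.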